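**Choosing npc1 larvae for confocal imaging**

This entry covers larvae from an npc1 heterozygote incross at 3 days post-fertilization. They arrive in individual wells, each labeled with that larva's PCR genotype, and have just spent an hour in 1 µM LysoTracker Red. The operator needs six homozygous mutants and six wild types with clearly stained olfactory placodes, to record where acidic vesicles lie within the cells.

When the dye must identify mutants at this age, a two-hour washout is needed, because freshly stained siblings are almost as bright. These larvae already have genotypes, so proceed directly to imaging.

1. Choose six of each group from the well labels, since PCR has established their identity.
2. Rinse three times to remove free dye.
3. Anesthetize in 0.16 mg/ml tricaine and mount, to prevent movement.
4. Image promptly, at matched times after staining. Waiting would only drain the wild-type signal that you need to see.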